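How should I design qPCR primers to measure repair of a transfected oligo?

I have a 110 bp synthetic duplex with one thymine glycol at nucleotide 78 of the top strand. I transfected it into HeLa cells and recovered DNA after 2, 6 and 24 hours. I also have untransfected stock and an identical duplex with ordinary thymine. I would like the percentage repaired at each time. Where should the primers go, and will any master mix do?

Most people would first put primers on either side of the damage and expect the polymerase to stall. But Taq copies through thymine glycol often enough that wholly unrepaired DNA can look several percent repaired, which could hide your early signal.

**Have one primer cover the lesion and end one nucleotide past it.** Numbering your top strand from its 5′ end, the primer's penultimate base is an A opposite 78, and its 3′ base pairs with 77. This does not bridge the block. Expect damaged DNA to lag by roughly 5 to 6 cycles, more than with primers ending before or opposite the lesion. The terminal pair may behave like a mismatch, though that explanation is untested.

**Use non-proofreading Taq.** A proofreading mix leaves only about one cycle of separation, possibly because it trims the primer.

Then work through these steps:

1. Check that the bottom strand cannot amplify. It could, for example, have a blocked 3′ end and lack the other primer's site. A plain, fully matched duplex may need redesigning.
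2. Screen primers ending at −1, 0, +1 and +2, where 0 is opposite the lesion, on both pure stocks. Evidence for +1 comes from one sequence context, so keep the widest gap that leaves the control amplifying efficiently.
3. Run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C.
4. If you need more separation, make the 3′ base a locked nucleic acid. One slows amplification, and two nearly stop it.
5. Titrate input between 1 attomole and 1 femtomole.
6. Amplify a lesion-free reference on the same molecule, and process the undamaged duplex in parallel.

Calculate ΔCt = Ct(test) − Ct(reference), then subtract the undamaged control's ΔCt to get ΔΔCt. With near-perfect doubling, f = 2^(−ΔΔCt). Your untransfected damaged stock gives the background value b, and percent repair is 100 × (f − b)/(1 − b). Finally, confirm that known mixtures resolve and that NTH1 knockdown lowers measured repair.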